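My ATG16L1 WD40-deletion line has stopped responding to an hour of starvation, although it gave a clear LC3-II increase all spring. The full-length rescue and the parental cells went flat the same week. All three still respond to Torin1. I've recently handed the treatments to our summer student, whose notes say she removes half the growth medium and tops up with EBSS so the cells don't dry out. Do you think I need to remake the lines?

No, keep the lines. The likely cause is the half-medium change, which leaves about half the amino acids and serum, plenty to keep mTORC1 active. All three lines went flat together, including the parentals, and the Torin1 response shows that their autophagy machinery still works.

Check with her that the notes match what she does, then go through the treatment together:

- Aspirate all the medium, rinse twice with warm EBSS or PBS, and add a full volume of EBSS, about 2 mL per well of a six-well plate.
- Handle one plate at a time with the EBSS ready. Her concern about drying is sensible, but a few seconds uncovered does no harm.
- Give fed controls fresh complete medium at the same time.

To confirm, compare fed, half-change, full-change and Torin1 treatments in parental cells for one hour, each with and without 100 nM bafilomycin A1. Blot for LC3 and phospho-S6K (Thr389). Phospho-S6K should persist after the half change and collapse after the full one, with the LC3-II response returning.

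If the full change also fails, try a fresh bottle of EBSS, check that its bicarbonate suits your CO2 incubator, and keep the cells subconfluent. Any starvation experiments done since the handover will need repeating, but their Torin1 comparisons should still be usable.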